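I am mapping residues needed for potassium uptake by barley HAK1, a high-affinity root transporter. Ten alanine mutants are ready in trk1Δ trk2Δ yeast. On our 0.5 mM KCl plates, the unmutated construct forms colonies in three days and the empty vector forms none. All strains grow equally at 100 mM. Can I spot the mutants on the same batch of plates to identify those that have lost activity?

Yes, go ahead at 0.5 mM. Such low potassium is a problem for proteins poorly suited to uptake. The voltage-gated channel hERG, for example, needs about 5–10 mM, just below where empty-vector cells start growing, although labs report mixed results and that range needs checking locally. Your protein is a high-affinity transporter, and your controls already separate on these plates, so there is no reason to raise the potassium. Spot serial dilutions of washed cells, with both controls on every plate and a matching 100 mM plate. Score mutants that fail only at 0.5 mM as impaired.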